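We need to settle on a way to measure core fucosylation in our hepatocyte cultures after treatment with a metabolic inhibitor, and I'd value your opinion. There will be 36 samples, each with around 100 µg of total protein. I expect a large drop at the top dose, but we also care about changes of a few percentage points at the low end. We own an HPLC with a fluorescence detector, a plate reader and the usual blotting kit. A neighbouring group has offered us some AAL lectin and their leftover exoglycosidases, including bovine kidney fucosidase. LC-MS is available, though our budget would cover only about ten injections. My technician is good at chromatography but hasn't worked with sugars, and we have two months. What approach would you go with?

I'd use HILIC with fluorescence detection, which should resolve a few percentage points.

1. Denature 50 µg of protein from well-washed cells, add NP-40 if using SDS, and release overnight with PNGase F.
2. Label with a 2-AB kit (65 °C, two hours) and clean up.
3. Simplify the profile with sialidase and galactosidase overnight, with and without fucosidase.
4. Run on an amide column and quantify the area that shifts.
5. Use LC-MS on control and top-dose samples to confirm core fucose, since this fucosidase also removes some antennary fucose.

Spend two weeks practising on human IgG and checking the borrowed enzymes. Bovine kidney fucosidase can contain hexosaminidase, and losing GlcNAc shifts peaks much like losing fucose. If it shifts a non-fucosylated, GlcNAc-terminated standard overnight, buy recombinant fucosidase. Then replicate pooled lysate, aiming for an SD below one point. Include a medium blank for serum glycoproteins. AAL blotting is a quick fallback, but only for the large drop.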